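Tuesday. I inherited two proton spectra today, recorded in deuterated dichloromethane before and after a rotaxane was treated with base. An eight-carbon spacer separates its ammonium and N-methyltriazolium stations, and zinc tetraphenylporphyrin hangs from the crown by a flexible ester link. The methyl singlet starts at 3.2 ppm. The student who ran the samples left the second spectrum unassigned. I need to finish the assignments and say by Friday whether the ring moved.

My first impulse is to search below 3.2 ppm, since an arriving crown normally shields this methyl. That assumes the vacant station starts out exposed, though. Eight carbons can easily bend, and both charge attraction and stacking favor a compact dication. The porphyrin is probably shielding the methyl already. Shuttling would loosen that fold and remove more shielding than the crown adds, so I should search near 3.8 ppm, about 0.6 ppm downfield.

I need separate evidence for ring position. The triazolium C–H should rise by about 1.5 ppm and the neighboring CH₂ by about 0.7 ppm, while the CH₂ groups beside the ammonium should fall by about 1.2 ppm. If all three fit, I will report successful switching.

I will call folding only the likely cause, because its support is mainly computational. To probe it, I will look for changes of 0.1–0.4 ppm remote from the stations and switch the porphyrin-free analogue, whose methyl should go upfield. Conformer searches can wait until someone needs actual geometries.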